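A marker that can exist apart from its usual owner may announce that owner falsely.

Natural killer cells illustrate this when grown with activated T cells. They collect the T cell protein CD3 during contact, so a rule that excludes all CD3-bearing cells throws out genuine natural killer cells.

In roots, a fluorescent reporter intended for the endoplasmic reticulum partly escapes into adjacent cells. These seem to express it too, although their glow fills the nucleus and cytoplasm instead of tracing a network.

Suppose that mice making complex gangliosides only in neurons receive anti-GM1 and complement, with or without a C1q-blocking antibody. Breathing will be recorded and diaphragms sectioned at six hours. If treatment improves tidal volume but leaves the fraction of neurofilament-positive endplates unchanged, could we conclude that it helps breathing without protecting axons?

Here too, mere detection stands in for a particular source, so anything left behind will inflate the count.

| Marker | Taken to mean | May really mark |
|---|---|---|
| CD3 | A T cell | A cell that touched one |
| Reporter | Local expression | Imported protein |
| Neurofilament | An intact terminal | Its remains |

The conclusion is unsafe, because untreated mice may receive credit for damaged terminals. The third row involves no travel: six hours after this injury, neurofilament can fragment where it lies and keep staining.

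As in the root, pattern is more informative than presence. Agree on reference images, select at least 100 endplates per mouse with bungarotoxin alone, and classify them blind as normal, fragmented or absent. Compare the percentage showing continuous branches, with mice as replicates, and never pool fragmented terminals with normal ones.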